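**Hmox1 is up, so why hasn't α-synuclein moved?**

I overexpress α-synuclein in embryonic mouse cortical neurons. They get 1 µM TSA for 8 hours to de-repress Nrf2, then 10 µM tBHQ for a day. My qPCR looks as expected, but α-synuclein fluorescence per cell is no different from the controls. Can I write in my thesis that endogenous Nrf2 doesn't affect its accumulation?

**Best answer:** Data like yours can arise because tBHQ both activates Nrf2 and independently stresses neurons. The stress may favour aggregation enough to hide any improvement, though this remains a hypothesis. Hold off on that sentence, and run 8-hour dose series of tBHQ (1–50 µM) and CDDO-TFEA (5–250 nM). Find doses that raise astrocyte Srxn1 equally, then check Jun mRNA in neuron-only wells, plus survival a day or two later. Repeat your TSA experiment with an active dose that passes both checks. That will probably be CDDO-TFEA, which does lower α-synuclein after de-repression.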